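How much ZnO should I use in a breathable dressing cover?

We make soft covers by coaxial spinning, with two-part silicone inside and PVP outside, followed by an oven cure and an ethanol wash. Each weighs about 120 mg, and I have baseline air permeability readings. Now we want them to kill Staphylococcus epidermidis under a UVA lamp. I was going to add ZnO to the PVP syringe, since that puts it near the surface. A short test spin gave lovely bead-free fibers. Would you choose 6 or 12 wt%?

I would leave it out of the syringe altogether. At either level you could finish with a silicone sheet that passes practically no air, while most of the oxide leaves with the PVP. Your test spin cannot warn you, because the shell props up each fiber until you wash it off. The particles may disturb curing or mix the two layers, although the cause is unsettled.

Make plain covers first. Collect them on a 100 °C mesh, give them 24 hours at 100 °C, and strip the PVP in three changes of ethanol. Only then should they meet any ZnO.

Leave each cover on its support and lower it into a 0.1–0.35 mg/mL suspension of ZnO in isopropanol. Offer about 4–14% of the cover's weight, and divide that mass by the concentration to get your bath volume. For your 120 mg cover, 12.5% is 15 mg, which means 60 mL at 0.25 mg/mL. Don't push toward 22%, where you should expect clumps. Attach the particles with two hours of 365 nm light at 5 mW/cm², rinse, and let the cover dry.

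Before you plate any bacteria, look for merged fibers in the washed covers and repeat your permeability measurement. Include several unloaded covers from the same session, as identical settings can give quite different airflow. This check matters because an airtight cover can kill bacteria very well and still be useless to you.

For the killing assay, give an unloaded cover the same UV dose and settle on the least ZnO that meets your target. Loadings near 7 wt% retained tend to be active, though airflow gets more erratic there. The evidence comes from just one ZnO, silicone and PVP formulation, so confirm the dose with yours. If the cover must also stop airborne particles, test that separately, since alcohol drains the static charge that helps catch them.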